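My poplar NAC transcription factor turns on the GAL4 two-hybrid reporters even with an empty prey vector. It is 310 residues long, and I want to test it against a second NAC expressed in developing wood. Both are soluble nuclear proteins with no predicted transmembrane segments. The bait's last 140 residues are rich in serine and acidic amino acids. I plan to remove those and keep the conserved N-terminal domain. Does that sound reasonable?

Yes, go ahead. C-terminal trimming can hide interactions when it removes a membrane anchor, and some NAC proteins do have one near their end. Yours are both soluble and lack such a helix, so there is no anchor to preserve. That acidic region is probably an activation domain, and removing it is the standard remedy.

Clone residues 1–170 behind the GAL4 DNA-binding domain, checking by alignment that the entire NAC domain is included. Keep the partner full length as prey. First retest the shortened bait with empty prey vector. If slight growth persists without histidine, titrate 3-aminotriazole until it stops.

Then spot several independent transformants on histidine and adenine selection, together with a known positive pair, both empty-vector controls and an unrelated soluble prey. Check expression by immunoblot. You can also reverse the test, using your intact protein as prey and the partner's NAC domain as bait.

Confirm specific growth by co-immunoprecipitation in plant cells. A negative would leave binding through the deleted region open, which the reversed test helps address.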